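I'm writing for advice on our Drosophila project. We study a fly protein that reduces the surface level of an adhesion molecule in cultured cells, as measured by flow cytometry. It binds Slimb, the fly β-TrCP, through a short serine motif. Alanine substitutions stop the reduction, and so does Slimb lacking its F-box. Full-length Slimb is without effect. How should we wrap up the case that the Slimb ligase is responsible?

Knock out slimb, the fly's only β-TrCP gene, and add it back, working inducibly if viability suffers. Compare your protein with its alanine mutant in each background, dividing staining by that background's no-protein control. The ligase is needed if wild type becomes mutant-like and rescue restores activity.

Your present results, including the full-length control, establish only a motif requirement, because truncated Slimb hides the same site the alanines destroy. Activity surviving RNAi wouldn't rule Slimb out, either. Findings in human cells conflict and may not transfer, so rely on this test in yours.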